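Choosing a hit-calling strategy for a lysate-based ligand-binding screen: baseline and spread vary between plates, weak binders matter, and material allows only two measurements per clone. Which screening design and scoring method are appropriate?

I'd usually screen every clone twice, from independently grown lysates on separate plates, and score with per-plate robust Z: subtract the plate median and divide by 1.4826 times the MAD. This corrects baseline and spread without strong binders distorting either. Change well positions between replicates if possible, and include empty-vector and weak positive controls on every plate.

Rank by mean Z, starting with a mean above 2 and both replicates above 1.5, then adjust to your follow-up capacity. Inspect discordant pairs, since expression can fail once. Two replicates are too few for per-clone t-tests.

For (p)ppGpp, consider instead one full pass with 100 µM unlabeled GTP and one without, advancing Z above 2.5 in either. GTP can uncover selective binders, probably by suppressing GTP-binding background, but hides proteins that bind both. It may not beat replication, so pilot it on controls.

Use B-scores if there are row or column trends, or normalize to negative controls if plates are rich in likely binders. Keep ligand below the expected Kd, and confirm hits by unlabeled competition and with purified protein.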